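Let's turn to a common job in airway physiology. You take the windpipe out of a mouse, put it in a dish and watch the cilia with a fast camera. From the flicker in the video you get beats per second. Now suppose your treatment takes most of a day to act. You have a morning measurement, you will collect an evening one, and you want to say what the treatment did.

Your first decision is the liquid. Plain saline lets the cilia stop, and ordinary buffered salts let them slow. What they need added is potassium and glucose. Write down 150 millimolar sodium chloride, 4.15 millimolar potassium chloride and 10 millimolar glucose. That sustains the beat for twelve hours without added calcium, magnesium or buffer, although experiments depending on external calcium or fixed pH still need those supplied. Dissect in it, stay away from cold saline and the refrigerator, and hold at 37 to 37.5 degrees without extra carbon dioxide.

Now, will the frequency stay flat? No, it will climb by about a third, and we don't know why. So compare your evening measurement with an untreated piece of the same trachea, also measured that evening.

Count beating cells and watch beads move too, because a handful of survivors can give you a lovely frequency. The evidence here is slim and doesn't extend to human tissue or cultures. Do a full-day trial run beside L-15 with ten percent fetal bovine serum, checking drift, flow, viability and pH.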